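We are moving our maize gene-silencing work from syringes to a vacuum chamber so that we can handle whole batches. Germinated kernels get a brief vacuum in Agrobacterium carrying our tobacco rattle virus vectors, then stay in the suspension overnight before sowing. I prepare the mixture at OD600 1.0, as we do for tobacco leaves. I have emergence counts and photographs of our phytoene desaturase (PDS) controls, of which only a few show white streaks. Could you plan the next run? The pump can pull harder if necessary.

Leave the pump setting alone and dilute the bacteria first. Your density comes from leaf infiltration, but these kernels sit in the suspension for many hours. With such long exposure, silencing often peaks at a much lower density, and OD600 1.0 can cost you most of the plants you could have silenced. Seedling stress or defence responses may be responsible, although the cause is unproven.

1. Grow the cultures with their antibiotics at 28°C for about 24 hours.
2. Resuspend the cells in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, and combine the strains in your usual ratio.
3. Prepare OD600 0.3, a sensible starting point for vacuum-treated cereal seeds, alongside 0.2, 0.4, 0.6, 0.8 and 1.0. Stock volume equals final volume × target OD600 ÷ stock OD600. For 100 mL at 0.3 from a stock at 1.5, add 20 mL of stock to 80 mL of buffer.
4. Treat replicate batches at each density, keeping the vacuum and soaking time identical. Add no wounding, surfactant or cysteine while you settle density.
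5. Give each density its own empty-vector batch, because heavy, prolonged inoculation can produce pale tissue that resembles silencing.
6. Sow the kernels, record survival and score leaf bleaching at the same age throughout.
7. Divide the number of usable silenced seedlings by the number of kernels treated, and adopt the density with the highest value. Counting only survivors would hide losses.
8. Confirm knockdown by RT-qPCR in the tissue you will study, since the share of streaked plants does not tell you how far the transcript fell.

Keep the whole series, because some hosts and delivery methods favour 0.5–0.8 or tolerate a broad range. A plain one-day soak can suffice in cucurbits, but do not assume that for maize. If you later drop the vacuum, titrate again.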